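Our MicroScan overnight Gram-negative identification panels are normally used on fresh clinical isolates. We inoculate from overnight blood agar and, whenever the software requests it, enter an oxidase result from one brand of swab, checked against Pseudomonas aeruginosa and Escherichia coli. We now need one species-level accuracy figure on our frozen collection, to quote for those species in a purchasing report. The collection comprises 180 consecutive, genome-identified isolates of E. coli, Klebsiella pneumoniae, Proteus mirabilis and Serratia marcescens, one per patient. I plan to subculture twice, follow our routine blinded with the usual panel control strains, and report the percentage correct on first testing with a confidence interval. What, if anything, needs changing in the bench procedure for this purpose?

The figure is meant to describe how the routine procedure identifies these four species, so a change is needed only if something would make the collection behave differently from fresh isolates or would bias the scoring.

Frozen storage comes first. Freshly revived cells can grow slowly and give weak biochemical reactions, but two subcultures, ending on the usual overnight blood agar, provide many generations of recovery. A stable trait could occasionally be lost, although identification rests on a profile of many reactions. The same subcultures allow mixed growth, including swarming Proteus, to be seen before inoculation.

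The oxidase swab is the next candidate. Its two controls show that it distinguishes a positive from a negative, without proving that it reads correctly with every species, and pigmented Serratia could conceivably confuse a colour reading. However, all four species are oxidase-negative glucose fermenters, and the result is entered only when the software requests it. Any resulting misidentification would also arise in routine use and therefore belongs in the figure. Substituting another reagent, or entering the expected negative, would measure a procedure the laboratory does not use.

Bias in selection and scoring is already addressed. Consecutive isolates avoid favouring easy or difficult strains, one per patient limits duplication, genome identification provides an independent reference, and blinding keeps that reference from influencing readings. Counting only first results prevents selective repeats from inflating accuracy, while the control strains check panel performance.

That leaves precision and scope. If 171 of 180 were correct, for example, accuracy would be 95%, with a 95% confidence interval of roughly 91% to 97%. Estimates for individual species would be less precise, but only one pooled figure is required, and consecutive sampling weights it by the local mix. It would not extend to other Gram-negative organisms, but it is to be quoted only for these four.

Nothing in the bench procedure needs changing, and the evaluation should go ahead as planned.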